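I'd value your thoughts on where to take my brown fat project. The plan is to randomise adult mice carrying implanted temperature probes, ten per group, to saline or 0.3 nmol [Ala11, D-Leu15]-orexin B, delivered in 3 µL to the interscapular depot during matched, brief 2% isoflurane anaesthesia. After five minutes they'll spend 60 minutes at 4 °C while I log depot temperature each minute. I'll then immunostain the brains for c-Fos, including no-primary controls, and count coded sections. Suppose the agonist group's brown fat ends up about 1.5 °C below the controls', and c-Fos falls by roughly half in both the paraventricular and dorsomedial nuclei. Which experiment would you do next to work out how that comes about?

The peptide begins at about 100 µM in a small pool within the fat, bathing nearby nerve endings, vessels and adipocytes. Over the following minutes, some enters the blood and could conceivably act on the hypothalamus directly. However, 0.3 nmol spread through roughly 5 mL of extracellular fluid gives only about 60 nM, even with instant absorption and no breakdown. Peptidases and the blood-brain barrier should reduce brain exposure far below that. Orexin receptors are also generally excitatory, and central orexin tends to promote thermogenesis. Direct central inhibition is therefore an unlikely explanation.

The mouse, meanwhile, enters the cold just after anaesthesia, which briefly impairs thermoregulation and can itself alter c-Fos. Both groups share this exposure, and brief isoflurane wears off within minutes, so it is unlikely to create the difference. Collection at about 65 minutes suits c-Fos protein induced early in the challenge, even if the peptide has since disappeared.

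The direction of the changes is informative. If the agonist simply disabled adipocytes, the colder mouse should recruit its hypothalamic cold defences at least as strongly. Cooler fat together with less c-Fos instead suggests that a signal from the depot reduces central drive, most plausibly through sensory nerves.

The next experiment should be selective sensory denervation of the depot, using local capsaicin or vehicle, crossed after recovery with agonist or saline under the same cold protocol. Loss of CGRP fibres with preserved tyrosine hydroxylase staining would confirm selectivity, whereas cutting the nerves would also remove the sympathetic supply. Provided denervated saline controls still respond to cold, loss of both agonist effects would support a sensory relay from fat to brain. Persistent cooling with restored c-Fos would instead point to a separate local action.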